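A comparison held at one setting favours the candidate whose optimum lies nearest to it. In closed dishes, stony Cordia seeds germinate best with the hormone gibberellin alone. In irrigated soil, combining it with acid scarification and rooting hormone does better, possibly because watering removes gibberellin before it penetrates an intact stone.

Bacterial genetics offers another example. The indole concentration that shields normal Pseudomonas from an antibiotic can fail in a mutant that is protected at a higher or lower one. Without a dose series, the mutated gene is wrongly declared essential for protection.

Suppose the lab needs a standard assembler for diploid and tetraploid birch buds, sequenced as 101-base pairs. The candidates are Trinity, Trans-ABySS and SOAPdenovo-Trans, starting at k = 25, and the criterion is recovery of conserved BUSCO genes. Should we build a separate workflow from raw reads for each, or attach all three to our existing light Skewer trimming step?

The second design fixes an upstream setting for programs that may need different things, so their order may reflect that setting. Trimming acts as the dish or the indole dose. Light trimming slightly benefits Trinity and Trans-ABySS but can halve SOAPdenovo-Trans's score at k = 25, probably because residual errors or adapters disturb its graph more. We could discard it for an avoidable weakness.

A nursery must live with its soil, but we can choose our trimming, so build separate workflows and compare each at its best.

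1. Correct the reads with Rcorrector.
2. Trim lightly for Trinity and Trans-ABySS.
3. For SOAPdenovo-Trans, use Trimmomatic adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Do not relax these because nearly a quarter of the reads are removed.
4. Add SOAPdenovo-Trans runs at k = 21 and with multiple k-mers, which can match or exceed Trinity on strictly filtered reads.
5. Compare BUSCO recovery, complete reading frames and mapping rates on the same libraries, and adopt the winner together with its trimming.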